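Binding an enzyme to zeolite particles is meant to keep it available for reuse. A peptide anchor survives routine washing, yet lightly crosslinked enzyme still escapes into a releasing solution. Unless that liquid is assayed, the loss looks like inactivation. Surviving preparation does not establish that a layer will survive its next exposure.

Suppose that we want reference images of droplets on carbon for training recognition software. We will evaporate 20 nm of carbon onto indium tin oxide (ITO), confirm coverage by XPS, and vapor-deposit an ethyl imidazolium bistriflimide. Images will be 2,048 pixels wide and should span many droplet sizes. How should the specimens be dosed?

Here again, a layer is certified before the exposure that may loosen it, and any loss changes what is being observed. Carbon stands in for the enzyme, and ITO for the zeolite. Heavy dosing would supply droplets on uncovered oxide, which the software would learn as droplets on carbon.

The enzyme can be crosslinked more strongly, whereas the practical control here is dose. Such liquids displace this carbon by about 200 monolayers, and a short-chain triflate by 100, whatever XPS showed beforehand. Make specimens at 25, 50, 100, 150 and 200 monolayers. Check between droplets by SEM for ITO grains or retracted coating, and label images as carbon only at doses below the first openings.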